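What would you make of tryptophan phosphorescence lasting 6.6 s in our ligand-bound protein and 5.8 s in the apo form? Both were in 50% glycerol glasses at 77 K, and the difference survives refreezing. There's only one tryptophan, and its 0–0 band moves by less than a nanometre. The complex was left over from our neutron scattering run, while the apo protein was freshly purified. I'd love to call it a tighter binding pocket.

I'd suspect a deuterium isotope effect first. If the neutron sample was in D2O buffer, its indole NH will probably have exchanged to ND. That slows nonradiative decay of the triplet and could account for your 14% increase with almost no shift in the 0–0 band. It would also survive refreezing. Check whether the protein itself was expressed deuterated, since ring deuteration lengthens the lifetime too and won't wash out. Check the glycerol as well, because a deuterated glass can itself slow the decay of a long-lived triplet, though that may not apply to a buried tryptophan.

The quickest test is to split your fresh apo protein and add saturating ligand to half, keeping the buffer and glycerol identical. Measure three independent freezes of each. If both give about 5.8 s, binding isn't responsible. To confirm, exchange the old complex into H2O buffer and some apo protein into D2O. Allow at least overnight, and longer for a buried tryptophan, particularly with ligand bound. Ordinary glycerol contributes exchangeable protons, so use hydroxyl-deuterated glycerol for full exchange.

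Even if the difference survives matched conditions, I'd call it a change in the tryptophan's environment. At 77 K the glass has already suppressed most motion, so the lifetime says little about tightness. For that claim, compare thoroughly deoxygenated fluid solutions near room temperature, where the lifetime varies by orders of magnitude with local rigidity. Hydrogen exchange protection would provide good independent support.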